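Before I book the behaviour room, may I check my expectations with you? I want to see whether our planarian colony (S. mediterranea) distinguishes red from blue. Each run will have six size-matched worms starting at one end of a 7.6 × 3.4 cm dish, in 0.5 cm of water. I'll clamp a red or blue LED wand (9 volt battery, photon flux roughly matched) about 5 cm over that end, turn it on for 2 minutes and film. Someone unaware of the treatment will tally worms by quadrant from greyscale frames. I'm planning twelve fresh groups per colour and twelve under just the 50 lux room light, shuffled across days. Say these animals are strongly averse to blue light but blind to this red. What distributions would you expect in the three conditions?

I'll start with how far a worm can travel. At a rough gliding speed of 1 to 2 mm per second, it could cross 7.6 cm in about a minute, so two minutes allows an escape even with some hesitation and turning. It also allows unstimulated worms to wander, so I wouldn't expect the controls all to stay put.

Could that wandering hide the blue response? It would have to carry nearly all the control worms out of the starting half. Undirected movement, with pauses and wall following, tends at most towards a roughly even spread, whereas strong aversion should empty the lit end. That leaves plenty of contrast.

I also wonder whether the red wand could drive worms away by warming them. It would need to create a noticeable temperature gradient within two minutes, but a small battery-powered LED 5 cm away delivers little power, and water absorbs visible light weakly. I'd expect a small fraction of a degree at most, which is unlikely to move them.

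Then there is blue light spilling along the dish. If it lit the whole length evenly, worms would have nowhere darker to go. With the wand over one end, though, the far end is about 9 cm from the source and well off its axis, so it should be several times dimmer.

So I'd expect blue to leave the starting quadrant nearly empty, with most worms, roughly four to six per group, in the far half and many in the last quadrant. Under room light alone, I'd expect a broader scatter, probably still weighted towards the starting end, with some worms reaching the far wall. Red should look like room light. That pattern would show that they respond differently to the two lights, although it wouldn't establish colour vision as such. I'd book the room.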